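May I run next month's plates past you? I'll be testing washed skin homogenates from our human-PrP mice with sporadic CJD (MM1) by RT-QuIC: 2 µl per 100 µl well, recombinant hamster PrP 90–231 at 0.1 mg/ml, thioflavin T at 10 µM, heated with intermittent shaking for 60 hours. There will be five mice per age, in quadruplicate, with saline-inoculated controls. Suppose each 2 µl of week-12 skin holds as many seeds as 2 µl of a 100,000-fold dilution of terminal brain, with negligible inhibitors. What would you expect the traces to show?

The signal begins with seeds in skin. Some could be lost in washes or left in unhomogenised tissue, but the stated amount refers to the 2 µl loaded, so those losses are already counted. It equals about 20 ng of terminal brain. At a rough 10⁹ to 10¹⁰ half-maximal seeding doses per gram, each well receives tens to hundreds of doses. Some may stick to plastic, but nearly all would have to be inactivated or lost to leave wells negative.

The seeds must next recruit hamster PrP, where the sequence mismatch could slow conversion. However, hamster 90–231 is an efficient, standard substrate for MM1 prions, and once the first fibrils form, growth is hamster on hamster. Shaking fragments them, and the 10 µg of substrate supplies ample amyloid to bind thioflavin T. Substrate can also aggregate spontaneously, which the saline controls would reveal.

Week-12 skin should therefore give clear sigmoidal rises in all or nearly all four wells per mouse, after a lag of very roughly 5 to 25 hours, reaching a plateau within the run. The traces should resemble those from 100,000-fold diluted brain, lagging behind more concentrated brain, while saline controls stay flat apart from a rare late well.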